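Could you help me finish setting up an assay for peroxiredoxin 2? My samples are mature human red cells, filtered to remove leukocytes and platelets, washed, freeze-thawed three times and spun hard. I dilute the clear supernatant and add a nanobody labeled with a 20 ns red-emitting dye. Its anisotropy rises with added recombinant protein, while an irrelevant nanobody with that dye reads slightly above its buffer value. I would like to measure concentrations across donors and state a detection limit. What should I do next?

You can go straight to the ordinary optical checks and calibration. In freeze-thaw extracts of nucleated cells, I would first digest the dissolved DNA and RNA, which escape the spin and can slow a long-lived probe. Mature red cells have no nucleus and very little RNA, and you have filtered out the leukocytes, so a nuclease offers little here.

1. Read hemolysate without probe and subtract its intensity from each polarization channel before calculating anisotropy.
2. Run a dilution series. Hemoglobin absorbs visible light strongly, so choose a dilution at which probe brightness and control anisotropy approach their buffer values. If an offset lingers, test for nonspecific binding.
3. Match hemoglobin concentration across wells, allow 10 minutes with probe, and subtract the irrelevant nanobody's reading.
4. Spike recombinant protein into target-depleted hemolysate at that same dilution, staying below saturation. Read donor values from this line and correct for dilution.
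5. Take the standard deviation of replicate depleted blanks, multiply by 3.3 and divide by the slope. That is your detection limit.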